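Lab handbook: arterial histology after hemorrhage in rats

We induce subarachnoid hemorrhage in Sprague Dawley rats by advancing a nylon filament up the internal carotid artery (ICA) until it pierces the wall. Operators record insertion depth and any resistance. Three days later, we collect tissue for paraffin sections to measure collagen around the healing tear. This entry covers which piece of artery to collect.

Most people would first take the ICA bifurcation, where diagrams show the hole. In C57Bl/6 mice, however, the filament usually appears to exit earlier, at a sharp bend just inside the skull. That evidence is limited, and the site probably varies with strain or filament size, so rats need their own map.

1. Advance our filament in freshly euthanized pilot rats until it perforates, and leave it there to mark the tiny hole. Resistance cannot identify the site, because a bend can cause it.
2. Remove the calvarium, ease the brain up, and record the exit. Cut the filament before removing the brain so that it does not drag.
3. In study rats, cut the ICA flush with the carotid canal's inner opening, under direct vision. This matters most, because the tear may lie close by.
4. Cut beyond the bifurcation, keeping the beginnings of both branches to cover distal tears.
5. Section from the proximal end, looking for a breach with intact vessel on both sides. If it is missing or touches the edge, examine the stump in the skull.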